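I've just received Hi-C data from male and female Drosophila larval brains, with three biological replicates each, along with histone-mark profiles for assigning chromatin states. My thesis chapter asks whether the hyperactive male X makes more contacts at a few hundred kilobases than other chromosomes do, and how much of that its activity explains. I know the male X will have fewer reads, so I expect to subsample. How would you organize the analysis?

Plan around two differences: the male X is more active, and it has no homolog to pair with. Subsampling removes neither. Losing a partner apparently leaves the fibre more flexible, which can raise its share of distant contacts and mimic the effect you are looking for.

1. Bring every compared region to equal raw cis coverage. Balance chromosomes individually at 25 kb, masking the first two diagonals.
2. Calculate the median signal P for each distance s. Fit log P = a + b log s across 50–375 kb, adjusting to the linear stretch.
3. Subtract the autosomal b from the male X b. Something near +0.1 is plausible for both causes combined. Judge it against the female X and the differences between autosomal arms, in all replicates and with an alternative normalization.
4. Model the X as a self-avoiding, semiflexible copolymer, with one state-labelled bead per 10 kb. Begin with a bead size of 105 nm, rigidity of 1.5 kT, same-state contact energy of −0.1 kT and density of 0.009 bp/nm³.
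5. For the paired runs, place the homologs together and link about 100% of active, 75% of Polycomb and 50% of other beads. Substitute pairing estimates from brain if you have them.
6. For the unpaired runs, place the copies apart, remove the links and simulate afresh with nothing else altered. This step matters most, because the flattening comes from refolding. Subtracting inter-homolog contacts predicts a steeper curve, and phased female reads likewise still describe a paired chromosome.
7. Collect a few hundred trajectories per condition, call contacts within 160 nm and fit the same range. Unpaired b minus paired b estimates what pairing loss alone contributes.
8. Repeat the real and simulated fits within each state. A shift that includes silent chromatin fits lost pairing, while an additional shift in active chromatin suggests a role for activity. Compare like states, since active regions decay more slowly anyway.

Present the split as approximate. The pairing prediction comes from one whole-chromosome model, and the flexibility has not been measured directly.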